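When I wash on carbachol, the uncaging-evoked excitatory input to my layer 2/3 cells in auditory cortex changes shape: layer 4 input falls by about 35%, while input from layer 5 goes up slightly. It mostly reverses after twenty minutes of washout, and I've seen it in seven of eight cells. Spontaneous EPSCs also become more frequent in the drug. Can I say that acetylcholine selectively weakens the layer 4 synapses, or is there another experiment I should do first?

Not yet, because an uncaging map reflects both synaptic strength and how many presynaptic spikes each flash evokes, and carbachol can change both. It often depolarises layer 5 pyramidal cells and can hyperpolarise layer 4 excitatory cells, which alone could give your pattern. It could also depress synapses from both layers, with extra layer 5 firing masking the loss there.

I'd do the following, in this order.

1. Measure excitation profiles first. Record cell-attached from about eight excitatory cells in each layer, uncaging on a 50 µm grid at your mapping power before, during and after carbachol. Compare total spikes per map. If layer 4 firing falls by about a third, excitability may explain the whole effect. If it holds or rises, a synaptic change becomes likely. Leave inhibition intact for this, since each flash also fires parvalbumin interneurons that can suppress their neighbours' spikes, and carbachol may alter that suppression differently in each layer.

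2. Reanalyse the maps you have. More spontaneous EPSCs add charge to every response window and could account for the small layer 5 increase, so subtract a matched prestimulus window separately in each condition. Check that access and direct glutamate responses stayed steady too.

3. Test the synapses with presynaptic spiking controlled. Layer 4 to layer 2/3 pairs are cleanest, using two spikes 50 ms apart and 30 to 50 trials per condition. A smaller first EPSC with more failures and a higher paired-pulse ratio points to reduced release. Claiming selectivity needs the same test on layer 5 inputs. If pairs are too scarce, use layer-restricted ChR2 and verify that spiking stays constant.

4. Establish the receptor with 1 µM atropine, followed by 10 µM mecamylamine if an effect remains. To make the claim about acetylcholine itself, you'd ideally also evoke its release optogenetically, since bath carbachol is sustained and resists breakdown.

For now, you can say that carbachol reduced uncaging-evoked layer 4 input to layer 2/3 by about 35%, largely reversibly, in seven of eight cells.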